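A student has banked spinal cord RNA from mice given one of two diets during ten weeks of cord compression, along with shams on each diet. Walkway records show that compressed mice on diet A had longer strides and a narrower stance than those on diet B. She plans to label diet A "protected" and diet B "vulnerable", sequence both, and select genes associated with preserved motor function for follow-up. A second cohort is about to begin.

Question 1. How could her gene list point the wrong way?

Diet B might preserve strength yet increase pain. Guarded steps would then mimic weakness, reversing her labels.

Question 2. What should determine the labels?

In cohort two, she should track von Frey and tail flick responses alongside gait, then label by swimming, which unloads the paws, and rotarod, both against diet-matched shams. Rotarod training waits until the endpoint because it might rehabilitate.

Question 3. Would hypersensitivity with better performance prove guarding?

No, support for that inference is thin. Longer strides under non-sedating analgesia would strengthen it.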